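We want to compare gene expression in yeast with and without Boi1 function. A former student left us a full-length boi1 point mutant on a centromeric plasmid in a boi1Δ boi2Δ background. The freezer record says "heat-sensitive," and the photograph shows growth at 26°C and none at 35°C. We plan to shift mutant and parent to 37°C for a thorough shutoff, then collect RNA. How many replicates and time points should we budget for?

Settle the shift temperature before budgeting, because 37°C may give you cells with working Boi1. Such mutants can fail at 35°C and grow again at 37°C, perhaps because rising PI(4,5)P2 props up their PH domain. Extra replicates would not fix that. Spot dilutions of mutant and parent at measured temperatures of 26°C, 33°C, 35°C and 37°C, and read them after two days. Shift where only the mutant fails, probably 35°C, keeping the allele on its plasmid. Confirm arrest in liquid, then collect at least three biological replicates before and during its onset.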